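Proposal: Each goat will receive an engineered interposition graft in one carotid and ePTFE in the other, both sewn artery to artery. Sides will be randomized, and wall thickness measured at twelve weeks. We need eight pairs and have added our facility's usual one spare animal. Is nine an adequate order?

Review: A surgeon's preference for one side might bias the comparison, but randomization deals with that.

Operating on both sides of the neck resembles designs that exhaust an organ's drainage reserve. For fluid to back up in that way, both exits must be compromised. With bilateral carotid-to-jugular grafts of either material, both veins can narrow within about four weeks, and goats can be lost to brain edema. Findings vary among labs, so anyone using that model should prefer one graft and check both veins by imaging.

Here, however, every anastomosis joins graft to artery. Neither jugular receives a suture line or shunted flow, so there is no venous junction at which that narrowing could start. You need no added allowance for it. Keep the paired design and routine postoperative care, and order nine goats.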